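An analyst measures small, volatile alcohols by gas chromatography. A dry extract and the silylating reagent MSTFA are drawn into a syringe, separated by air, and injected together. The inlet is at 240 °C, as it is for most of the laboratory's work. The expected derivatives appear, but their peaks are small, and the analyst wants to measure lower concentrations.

Question 1: Why might more heat fail?

MSTFA boils near 130 °C and probably escapes a hot liner before finishing the reaction.

Question 2: What should the analyst try?

Start at 100 °C. Laboratories report mixed results, so compare replicate absolute peak areas above and below that setting.

Question 3: Will the response then be complete?

No. For chloropropanols, expect less than half the fully derivatized response. Programming the inlet from 60 to 250 °C at 2 °C/s, with 120 seconds splitless, can lift that to roughly half or more.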